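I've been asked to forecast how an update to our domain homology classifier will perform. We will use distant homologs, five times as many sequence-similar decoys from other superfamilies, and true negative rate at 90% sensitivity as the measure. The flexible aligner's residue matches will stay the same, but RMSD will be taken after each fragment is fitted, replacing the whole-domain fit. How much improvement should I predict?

Class imbalance is the obvious objection, but both of our rates are calculated within a class, so the ratio won't bias them. The real change is that every comparison gains adjustable parameters. Those shrink the residual for negatives as well as positives, and classification improves only if the two groups move apart. When the extra parameters absorb the very difference between the groups, they overlap more.

Our decoys have short stretches resembling the query, and betray themselves by how those stretches sit together. Fragment fitting removes that clue. So I predict prettier RMSDs for homologs, much lower ones for decoys too, and a worse true negative rate, by an amount I can't foresee. Looking at the homologs alone, we would mistake this for progress.

I'll recommend that we go on choosing matches flexibly and scoring them rigidly, since rationing the bends won't cure this. That means taking the original Cα positions, subtracting each domain's matched-atom centroid, fitting one rotation, and including all N pairs in the RMSD. If we want the size of the loss, I'll tune RMSD − mN separately for each version and compare them on held-out superfamilies, leaving rigid scoring in service meanwhile.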